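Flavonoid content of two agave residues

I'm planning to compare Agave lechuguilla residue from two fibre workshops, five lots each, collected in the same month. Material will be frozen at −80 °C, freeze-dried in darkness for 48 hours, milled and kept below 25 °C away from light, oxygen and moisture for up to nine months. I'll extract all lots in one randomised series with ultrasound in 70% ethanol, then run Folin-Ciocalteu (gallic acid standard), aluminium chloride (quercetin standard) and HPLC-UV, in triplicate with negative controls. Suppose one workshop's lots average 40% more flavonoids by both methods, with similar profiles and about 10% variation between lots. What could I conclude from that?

Flavonoids in plant residue are lost mainly through enzyme activity and oxidation, promoted by water, oxygen, heat and light. Freeze-drying largely halts the enzymes, and your storage limits the rest, so nine months should cause little loss. To create a 40% gap, one workshop's powder would have to lose nearly 30% of its flavonoids while the other's lost none. That is implausible for lots of the same age stored alike, especially with similar HPLC profiles.

You could conclude that one workshop's residue contained about 40% more extractable flavonoid per gram of dry material that month, comprising much the same compounds. With five lots as the replicates and 10% variation, the gap is about five standard errors, giving a rough 95% interval of 20–60% more. Agreement between aluminium chloride and HPLC strengthens the result. Report the former as quercetin equivalents and Folin-Ciocalteu separately as total phenolics. Whether the difference arises from the plants or their processing, that workshop's residue is the richer source.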